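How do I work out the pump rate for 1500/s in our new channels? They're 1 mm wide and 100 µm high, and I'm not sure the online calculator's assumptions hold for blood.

Set the pump to 150 µL/min (9 mL/h). For a wide, shallow channel, flow equals wall shear rate times width times height squared, divided by six. Working in millimetres, that's 1500 × 1 × 0.01 / 6, or 2.5 µL/s.

The usual assumptions hold well enough here. Flow is laminar, and blood is nearly Newtonian at this shear. Viscosity only enters if you want shear stress, which is roughly 50 to 60 dyn/cm². The side walls make shear at the centre about 7% higher than nominal, so a calculator that corrects for them may give about 140 µL/min. Either is fine if you're consistent and report which you used.

A few practical things matter more:

- Confirm the real channel height, because a 10% error changes shear by about 20%.
- Enter the correct syringe diameter, and check delivery by weighing water, which should give 750 mg in five minutes.
- Image the central half of the channel, at a fixed position a few millimetres from the inlet, since shear falls near the side walls.
- Compare early time points if thrombi grow tall, as they raise the local shear.

Allow 0.75 mL of blood per five-minute run plus the tubing volume, and prime with buffer first to clear bubbles.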